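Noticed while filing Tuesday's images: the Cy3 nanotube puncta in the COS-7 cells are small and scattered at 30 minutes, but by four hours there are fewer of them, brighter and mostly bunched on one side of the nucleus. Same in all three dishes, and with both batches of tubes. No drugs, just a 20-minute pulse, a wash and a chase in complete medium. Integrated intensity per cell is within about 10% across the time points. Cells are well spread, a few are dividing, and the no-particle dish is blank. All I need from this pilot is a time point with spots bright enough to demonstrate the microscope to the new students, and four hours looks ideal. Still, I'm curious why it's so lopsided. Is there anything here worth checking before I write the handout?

Nothing looks wrong, and four hours is a good choice. This is the pattern you'd expect from normal endosomal trafficking. At 30 minutes the tubes are in small, scattered endosomes. These mature, fuse and are carried by dynein along microtubules towards the centrosome, which sits on one side of the nucleus. Late endosomes and lysosomes gather there, and the cluster is especially obvious in large, flat cells like COS-7.

Fewer, brighter spots with a steady integrated intensity fit the same material being collected into fewer compartments. With agreement across dishes and batches, and a blank control, you don't need another experiment.

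For the handout, you could write: "Cells take up the nanotubes into small vesicles, which merge and move towards the microtubule organising centre beside the nucleus. By four hours, the Cy3 label is concentrated in bright spots, probably late endosomes and lysosomes." Saying "label" is deliberate, since fluorescence alone doesn't show that the tubes are intact.

Put a 30-minute image beside the four-hour one with identical display settings, and have the students focus in brightfield first to spare the Cy3.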